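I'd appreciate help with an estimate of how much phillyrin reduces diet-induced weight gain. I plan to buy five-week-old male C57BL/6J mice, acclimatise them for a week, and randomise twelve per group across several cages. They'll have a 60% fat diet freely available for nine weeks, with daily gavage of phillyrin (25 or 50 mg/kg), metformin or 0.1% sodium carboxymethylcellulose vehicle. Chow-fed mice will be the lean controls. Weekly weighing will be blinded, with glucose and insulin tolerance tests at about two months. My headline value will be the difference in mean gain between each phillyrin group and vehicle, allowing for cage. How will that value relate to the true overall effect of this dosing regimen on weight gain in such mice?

The first thing I would check is whether the mice receive the stated dose. For a 25 g mouse, 50 mg/kg is 1.25 mg, or 5 mg/mL in a 0.25 mL gavage. Phillyrin may settle in such thin carboxymethylcellulose, but that should take minutes, whereas drawing and giving a dose takes seconds, so remixing between animals deals with it. The vehicle supplies only about 0.25 mg of polymer against roughly 2.5 g of daily food. Limited absorption or rapid clearance could weaken the response, but both belong to the regimen you are testing.

Next, could the procedures leave too little gain to reduce? Daily gavage may trim growth, and tolerance-test fasts can temporarily remove 1 to 2 g, but the groups share both, and weighing before fasting avoids the dip. I would roughly expect vehicle mice to gain 11 to 16 g against 5 to 7 g on chow. At fifteen weeks old they should still be well below their weight plateau, so there is no ceiling to compress the difference.

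Your value should therefore be an essentially unbiased estimate of the regimen's overall effect, including any part due to eating less. With a standard deviation in gain of roughly 3 g, the standard error would be about 1.2 g, perhaps 1.5 g with cage effects, giving a 95% interval of roughly ±3 g. A true reduction of 4 to 5 g should usually be clear, while a 1 g difference between doses probably will not be.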